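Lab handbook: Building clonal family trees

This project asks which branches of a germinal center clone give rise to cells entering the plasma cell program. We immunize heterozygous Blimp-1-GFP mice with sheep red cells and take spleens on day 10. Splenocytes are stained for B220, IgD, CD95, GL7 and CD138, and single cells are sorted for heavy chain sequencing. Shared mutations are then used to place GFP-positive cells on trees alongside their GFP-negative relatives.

1. Gate B220-positive, IgD-low, CD95-positive cells, leaving GL7 open. Cells appear to lose GL7 as Blimp-1 rises, so the usual GL7-high gate would strip the more differentiated cells from your trees.
2. Plot GL7 against GFP. Set GFP positivity with wild-type germinal center cells, then separate dim from bright. CD138 helps because it appears mainly on bright cells.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. All three are mutated and can inform the branching.
4. Reject GL7-negative dim cells, which are mostly germline and probably extrafollicular. Also reject conventional B220-intermediate, CD138-positive plasma cells, which are largely unmutated this early.
5. Index-sort directly for PCR. Recorded B220, CD95 and CD138 levels help resolve the plasma cell border, and bright cells grow poorly on feeders.
6. Sequence a few cells from every fraction, including rejected ones, because the evidence is limited, especially for GL7-negative dim cells. Use follicular B cells for background error and GFP-negative germinal center cells as the mutated reference. Mutations suggest germinal center origin but do not prove it.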